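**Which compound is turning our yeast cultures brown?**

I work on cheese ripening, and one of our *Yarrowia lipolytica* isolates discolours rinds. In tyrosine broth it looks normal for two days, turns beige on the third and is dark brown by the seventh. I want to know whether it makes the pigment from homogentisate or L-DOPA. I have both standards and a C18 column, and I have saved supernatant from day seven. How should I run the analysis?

**Best answer**

Grow a fresh culture and sample as soon as it turns beige. Free homogentisate (HGA) can be almost gone while the broth is still darkening, probably because it oxidizes quickly and the products keep polymerizing. Your day-seven supernatant could therefore test negative even if the pigment came from HGA.

This timing rests mainly on one bacterial strain, so check it in your yeast by sampling at least every 12 h from day two through day four.

Spin each sample at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, spin again and store at −20°C. Dilute threefold in 10 mM acetic acid, filter at 0.45 µm and inject 20 µL. Elute with 90% 10 mM acetic acid and 10% methanol at 1 mL/min, reading HGA at 290 nm and L-DOPA at 260–280 nm.

Confirm peaks by spiking with your standards, and include an isolate that stays pale. L-DOPA can occur without pigment, so finding it alone would not settle the question.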